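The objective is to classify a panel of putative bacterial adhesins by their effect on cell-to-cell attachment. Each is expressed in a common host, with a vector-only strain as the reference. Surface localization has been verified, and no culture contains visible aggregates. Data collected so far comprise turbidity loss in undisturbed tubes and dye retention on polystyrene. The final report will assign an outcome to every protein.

No protein will be classified as noncohesive from these data alone, because both readouts can overlook attachment that requires tight packing. Density-matched cultures will be centrifuged identically, then rolled at 33 rpm with the pellets unbroken and the liquid retained. Upper-liquid OD600 will be tracked for 120 minutes in at least three independent experiments.

The endpoint will be AUC = Σ (tᵢ₊₁ − tᵢ) × (ODᵢ + ODᵢ₊₁)/2, compared by ANOVA and Tukey's test. Values below the reference indicate resistance to dispersal, which will be reported separately from settling and biofilm formation.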